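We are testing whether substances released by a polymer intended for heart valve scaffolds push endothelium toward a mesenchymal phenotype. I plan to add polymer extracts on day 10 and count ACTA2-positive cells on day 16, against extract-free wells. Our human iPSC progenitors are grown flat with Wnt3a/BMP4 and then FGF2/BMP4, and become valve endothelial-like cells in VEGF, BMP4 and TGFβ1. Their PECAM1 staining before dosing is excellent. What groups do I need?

Your most important group is an extract-free control that stays endothelial, and your present cells may not supply it. BMP4 and TGFβ1 can themselves favor mesenchymal change, so well-stained cultures may convert during the dosing window anyway. A harmful extract could then look harmless.

Make fresh cells, plating day-4 progenitors at 100,000 cells/cm² on Matrigel with one day of 10 µM Y27632. Use E6 with 100 ng/mL VEGF-165 as the sole specification factor, refreshed every 48 hours.

At day 10, set up three groups. Give one that same VEGF medium with blank extraction vehicle, and another the VEGF medium with extract. For a positive control, substitute 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 for VEGF.

Before interpreting the polymer, compare day-16 blanks with predose cells. Cobblestone shape, PECAM1 and nuclear NFATC1 should persist, while COL1A1, POSTN, CDH2 and TWIST1 stay near baseline. Pilot this with several staining dates, because stability differs among labs and the recipe comes from one line. It is unvalidated for extract testing, where continued VEGF might also dampen a response.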